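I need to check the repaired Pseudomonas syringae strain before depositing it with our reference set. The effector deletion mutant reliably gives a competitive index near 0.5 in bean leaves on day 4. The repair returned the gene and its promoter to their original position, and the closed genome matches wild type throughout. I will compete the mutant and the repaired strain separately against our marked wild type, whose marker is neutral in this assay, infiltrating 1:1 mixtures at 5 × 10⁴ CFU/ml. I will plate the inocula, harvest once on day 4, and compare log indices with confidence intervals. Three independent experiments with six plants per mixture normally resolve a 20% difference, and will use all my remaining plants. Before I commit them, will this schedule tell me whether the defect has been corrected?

A competitive index of 0.5 is a twofold defect, and this design normally resolves a difference of 20%. I should therefore have ample precision to separate a repaired strain near 1 from one that still behaves like the mutant. Merely failing to differ from wild type would be weak evidence, but confidence intervals will show how large a remaining defect I can exclude, and three independent experiments cover variation between runs.

Could the wild type conceal a failed repair? Effectors act on the plant, so one strain can suppress defences for a defective neighbour, especially when the leaf is crowded. At 5 × 10⁴ CFU/ml, however, the founding cells are sparse and mostly grow as separate microcolonies. More directly, the deletion mutant reliably shows its defect in this assay, and I am running it alongside. If these plants somehow masked the defect, the mutant's index would rise too and warn me.

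One harvest cannot tell me whether the strains follow identical growth curves. But the defect I am trying to correct is defined on day 4, and an earlier harvest would take plants from that comparison to examine a time when the difference may be smaller. I do not need to sacrifice plants on day 0 either, because plating the inocula gives the starting ratios, and infiltration should not favour either of two nearly identical strains.

The strains themselves leave little room for a misleading result. The marker is neutral here, so it cannot flatter the repair by handicapping its competitor. The gene is back in its own position under its own promoter, which removes concerns about plasmid loss or excess copies, and the closed genome argues strongly against a compensating mutation elsewhere.

I expect the mutant near 0.5 and the repaired strain near 1, with clearly separated intervals. A deficit of a few percent would escape me, but the schedule is well able to show whether the known defect has been corrected. I will commit the plants as planned.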